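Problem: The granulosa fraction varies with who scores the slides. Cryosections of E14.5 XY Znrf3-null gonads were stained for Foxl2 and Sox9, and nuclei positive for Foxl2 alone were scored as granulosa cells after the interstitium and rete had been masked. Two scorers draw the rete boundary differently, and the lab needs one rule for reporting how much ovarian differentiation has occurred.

Cause: Agreeing on a boundary will still leave an overcount. These mutants accumulate supporting-like cells (SLCs), which turn on Foxl2 and appear to spread from the rete into the poles. SLCs express Pax8, but those richest in Foxl2 have the least.

Remedy: Stain fresh sections for Pax8, Foxl2 and Sox9, with Nr5a1 to outline the gonadal soma. Confirm that mesonephric tubules stain for Pax8, then set the cutoff from negative-control background so that faint nuclei count as positive. Score each pole, the centre and the mesonephric border separately.

Accept Foxl2-positive cells as candidate granulosa cells only if they lack both Pax8 and Sox9. List Foxl2/Pax8 cells as possible SLCs. Report 100 × candidates / gonadal somatic cells beside the percentage for all Foxl2-positive, Sox9-negative cells.

Limits: This panel is unvalidated, and no known marker separates the two types cleanly, so the true value may lie outside your two figures. Label the count provisional until single-cell RNA sequencing of individual gonads, clustered with stage- and strain-matched XX and XY controls, supports it.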